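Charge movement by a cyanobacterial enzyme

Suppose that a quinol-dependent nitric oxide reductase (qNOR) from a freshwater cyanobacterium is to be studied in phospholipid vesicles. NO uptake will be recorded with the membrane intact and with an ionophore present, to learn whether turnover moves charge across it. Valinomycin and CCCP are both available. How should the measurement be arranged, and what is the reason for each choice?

An electrogenic enzyme builds a gradient that restrains its own turnover. The respiratory control ratio, RCR = uncoupled rate / coupled rate, measures release from that restraint. Simply adding an ionophore and comparing initial rates assumes that nothing else affects the result.

First, assay the solubilised enzyme untreated, with solvent, and with each ionophore at its intended dose. Select one that preserves activity. For one qNOR, on limited evidence, valinomycin lowers the detergent rate by a quarter to a third, while CCCP does not and is workable at 10 µM. The cause is unknown: it could be action on the protein, the solvent, or something peculiar to micelles. Whether other reductases respond likewise is open. Nor is inhibition established in vesicles, where both compounds stimulate that enzyme similarly. Scaling up an RCR by the detergent loss could therefore exaggerate it. If an inhibitory ionophore is needed, compare it with the harmless one in vesicles.

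Second, follow separate coupled and uncoupled reactions to NO exhaustion, locate the peak rate, and take both slopes at that concentration. The reason here is directly observed. The same qNOR is inhibited above roughly 20 µM NO, and in vesicles this is clear only after uncoupling, so high NO depresses the ratio. About 5 µM suits it, but the cyanobacterial enzyme's own traces should set the value used.

Third, exclude a donor-generated gradient by repeating with another donor system. Vesicles of non-electrogenic cytochrome c-dependent reductase should also show no stimulation with a shared donor at comparable turnover.

Fourth, because leakage draws ratios towards 1, co-reconstitute an aa3-type oxidase and determine its RCR with oxygen. Compare preparations as RCR(NO) / RCR(oxygen).

Count a ratio near 1 against electrogenicity only with a non-inhibitory ionophore, low NO and demonstrably tight vesicles. Accept a controlled, reproducible ratio above 1 as support for charge movement, leaving pumping and proton pathways undecided.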